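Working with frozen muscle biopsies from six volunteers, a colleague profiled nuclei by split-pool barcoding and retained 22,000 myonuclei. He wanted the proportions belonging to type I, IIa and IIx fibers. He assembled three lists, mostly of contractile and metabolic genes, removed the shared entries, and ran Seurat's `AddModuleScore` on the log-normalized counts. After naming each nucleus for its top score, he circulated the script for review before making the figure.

Rescore the nuclei with Adjusted Neighborhood Scoring before counting fiber types. Contractile transcripts are among the most plentiful in muscle, placing them in the widest of Seurat's expression bins. Controls sampled there fit badly and raise or lower each list by a different amount. Similar types such as IIa and IIx can then collapse into one category. Removing shared entries does not prevent this, nor does sequencing nuclei.

The revised script should rank genes by mean expression over all six volunteers' myonuclei and omit markers in the 50 highest positions. For each list, it should form every run of 100 consecutive genes after excluding that list's members. Pair each marker with the run whose average is nearest the marker's mean. For each nucleus, take the marker's value minus the mean of its paired run, average these differences, and choose the leading list.

Expect all three scores to average about zero. If independent labels exist, compare balanced accuracy with that of ten-fold cross-validated logistic regression on the same scores. Much better regression performance suggests mismatched scales, while poor performance from both suggests weak lists.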